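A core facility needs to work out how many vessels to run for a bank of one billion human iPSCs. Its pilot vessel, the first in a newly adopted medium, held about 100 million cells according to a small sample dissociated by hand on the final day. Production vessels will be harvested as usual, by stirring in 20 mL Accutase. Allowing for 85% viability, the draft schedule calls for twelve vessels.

The pilot count came from hand dissociation, whereas the bank depends on stirred dissociation in an unfamiliar medium.

Suppose a vessel holds N cells. A fraction R reaches the counter, while the rest lyse or remain trapped in DNA and clumps. If a fraction v of those counted is alive, live yield is NRv. Viability is NRv/(NR) = v. Because R cancels, viability cannot reveal the loss.

Finding R therefore requires measuring N independently. Before harvesting an expendable vessel, pellet a well-suspended 3 mL sample and digest it unstirred in 1 mL Accutase at 37°C, matching the vessel's 20 minutes. Then:

N = (tube cells/mL ÷ 3) × remaining culture volume

R = total harvested cells ÷ N

Vessels required = target ÷ (NRv)

If R is one half, which is plausible after a medium change, twelve vessels become twenty-four. With enzyme time matched, low R suggests shear, although that explanation is unproven. Commit to the schedule only after recovery matches the old medium's and holds, along with expansion and morphology, through three vessel-to-vessel passages.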